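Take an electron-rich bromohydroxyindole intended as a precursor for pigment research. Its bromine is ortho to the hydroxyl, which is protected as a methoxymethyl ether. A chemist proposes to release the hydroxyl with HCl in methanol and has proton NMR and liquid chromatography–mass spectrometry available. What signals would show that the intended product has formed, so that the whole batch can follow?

Methanolic HCl partly replaces bromine with hydrogen and chlorine in an electron-rich bromoaminocatechol ether brominated para to its protected hydroxyl. For this indole, that remains an open question. Exchange would preserve aromatic NMR splitting, so use mass.

Deprotection subtracts 44, giving the product's bromine-79 ion, M. Hydrogen substitution gives M − 79 + 1 = M − 78, without bromine's 1:1 isotope pair. Chlorine gives M − 79 + 35 = M − 44, with a 3:1 pair.

Treat and work up a few milligrams, then compare with starting material. If either appears, try acetyl bromide in methanol and recheck. Otherwise, once conversion is complete, keep HCl.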